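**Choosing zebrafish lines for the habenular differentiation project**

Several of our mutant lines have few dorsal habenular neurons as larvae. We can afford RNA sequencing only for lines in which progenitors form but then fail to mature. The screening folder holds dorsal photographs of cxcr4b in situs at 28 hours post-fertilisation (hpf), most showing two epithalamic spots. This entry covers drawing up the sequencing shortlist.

1. Do not shortlist from these photographs. The spots are chiefly pineal projection neurons, so lines lacking progenitors could qualify.
2. Repeat cxcr4b at about 36 hpf (28.5°C), when habenular signal is strong. Require essentially all stage-matched siblings to be positive, so that absence is meaningful.
3. Delineate the pineal in confocal sections with nuclear and HuC/D stains, and score only the neighbouring habenulae, because both structures express cxcr4b.
4. Stain for brn3a at 48 hpf. Sequence lines with normal habenular cxcr4b but reduced brn3a, since losing both suggests an earlier defect.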